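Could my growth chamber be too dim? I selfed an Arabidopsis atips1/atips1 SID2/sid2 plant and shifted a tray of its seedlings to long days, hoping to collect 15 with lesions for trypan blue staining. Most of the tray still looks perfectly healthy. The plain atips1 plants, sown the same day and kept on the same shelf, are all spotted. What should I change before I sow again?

Change the number you sow. Your spotted controls show that induction works, so the likely explanation is that your sid2 heterozygotes are protected. Although sid2 is usually described as recessive, losing one SID2 copy can prevent lesions in atips1. You should then expect three healthy plants for every spotted one.

You can check this with the tray you have. Test the counts against both 3:1 and 1:3, then genotype plants of each appearance. If one copy suppresses, the spotted plants will be SID2/SID2, and about two thirds of the healthy ones will be heterozygous. Do run the PCR, since support for this dominance is limited to one allele combination and it may not hold under stronger induction.

For the next sowing, keep the conditions unchanged and pick N so that Np − 2√(Np(1−p)) reaches 15, with p = 0.25. About 95 established seedlings gives you roughly 97.5% confidence. Also, don't save any healthy plant as a double mutant without genotyping it, because only one in three will be.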